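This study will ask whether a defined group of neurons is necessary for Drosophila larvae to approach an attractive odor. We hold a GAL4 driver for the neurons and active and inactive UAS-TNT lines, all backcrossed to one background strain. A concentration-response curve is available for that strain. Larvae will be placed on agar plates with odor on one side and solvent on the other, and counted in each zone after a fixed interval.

We will first find a concentration at which larvae carrying active TNT without a driver are normally attracted. This strain can apparently depress attraction by itself, even after backcrossing and where wild-type attraction is maximal. Comparing only active and inactive TNT under the driver could therefore inflate or invent a neuronal role. The evidence is confined to one odorant and assay and gives no general size for the bias, so we will measure it in our stocks.

**Genotypes.** We will prepare driver with active TNT (A), driver with inactive TNT (B), active TNT crossed to background (C), and inactive TNT crossed to background (D).

**Dose.** B, C and D will be piloted at several concentrations. The lowest giving robust, similar attraction in all three will be fixed before A is tested.

**Measurement.** All four genotypes will run in the same sessions, with about 20 plates per genotype and 50 larvae per plate. Each plate will yield one preference index, (O − S)/(O + S), from the odor-zone count O and the solvent-zone count S.

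**Statistics.** We will fit a two-way ANOVA with driver presence, TNT form and their interaction. The specific effect will be estimated from group means as (A − B) − (C − D), with a 95% confidence interval.

**Decision.** We will claim a requirement only if post-hoc tests place A below both B and C. If C is reduced as much as A, we will report that no role was demonstrated. Normal crawling will not substitute for C, since it does not exclude a sensory defect.

**Confirmation.** We will check that an unrelated driver with active TNT leaves attraction intact. If a suitable receptor mutant is available, we will use it to confirm the finding without TNT.

**Scope.** Conclusions will apply only to the concentration tested, because equally attractive doses may rely on different pathways.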